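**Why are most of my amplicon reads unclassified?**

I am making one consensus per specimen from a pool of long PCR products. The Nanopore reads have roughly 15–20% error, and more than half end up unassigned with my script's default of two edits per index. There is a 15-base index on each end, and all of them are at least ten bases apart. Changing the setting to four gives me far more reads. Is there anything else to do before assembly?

**Accepted answer**

Change it back to two and require both indexes. Losing that many reads is normal. At four, damaged tags, indels and matches to flanking sequence can mix specimens despite the spacing. Consensus calling may not rescue you, and average error can climb from a few tenths of a percent to around 2%.

Set primer tolerance separately, filter for quality and length, and count what each specimen retains. You need 30 reads and should plan for 100 or more. Give specimens under 30 a try at three edits, then resequence those still short. Cluster each bin to spot other pooled taxa or co-amplified organisms before you assemble and polish.

The best cutoff depends on your chemistry and pipeline, and the evidence is sparse. Check yours by raising the tolerance stepwise and staying below any jump in the proportion assigned to unused index pairs. Also compare consensuses from repeated subsamples of deep bins with independent references. If more reads still help, get them from another run.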